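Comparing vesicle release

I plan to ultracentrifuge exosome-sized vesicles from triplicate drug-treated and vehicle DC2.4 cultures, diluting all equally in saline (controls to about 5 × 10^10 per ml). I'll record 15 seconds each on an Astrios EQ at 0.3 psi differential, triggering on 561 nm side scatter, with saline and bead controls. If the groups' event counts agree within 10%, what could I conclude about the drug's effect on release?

Suppose the drug really halved release, yet the counts matched and both controls looked fine. Saline establishes background, and beads establish alignment and sensitivity, but neither shows whether one event in the sample represents one vesicle.

That assumption is very likely to fail here. A concentration of 5 × 10^10 per ml is 50 vesicles per picolitre, and the illuminated sample volume is roughly of picolitre order. Single-particle counting needs an average occupancy of about 0.1 or less. Likewise, at a rough flow of 10 µl per minute, about eight million vesicles would pass each second, far beyond what the electronics can resolve. The low differential pressure cannot close that gap. Although many vesicles are individually below threshold, their combined scatter produces merged events and a raised baseline. Counts can therefore plateau, or even fall, as concentration rises, while triplicates agree closely.

Agreement within 10% would consequently say almost nothing about release, since even a severalfold difference could be hidden. Both groups should be serially diluted, probably to around 10^7 to 10^8 per ml, to find a range where background-subtracted counts halve with each twofold dilution and median scatter stays constant. They should then be compared within that range, with longer acquisition if necessary, and normalised to viable cell number. Agreement under those conditions would support no large change in the yield of detectable vesicles.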